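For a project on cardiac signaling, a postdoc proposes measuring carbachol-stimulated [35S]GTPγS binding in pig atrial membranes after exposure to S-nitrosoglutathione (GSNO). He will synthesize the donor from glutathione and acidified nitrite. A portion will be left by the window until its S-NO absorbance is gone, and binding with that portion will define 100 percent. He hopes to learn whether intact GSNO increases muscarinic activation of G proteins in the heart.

The weak point is the definition of 100 percent. An absorbance reading can confirm that GSNO has decayed, but says nothing about the activity of what is left. In rat brain sections, the related donor S-nitrosocysteine blocks almost all receptor-stimulated binding after two days in light and air. Old GSNO might do something similar to atrial membranes, in which case even an ineffective fresh donor would appear to increase signaling.

He should divide one membrane preparation among buffer, fresh GSNO, aged GSNO and a mixture made without glutathione and aged beside it. Each needs tubes with and without carbachol, so that stimulated minus basal binding can be compared. Inhibition by aged GSNO rules it out as a control, and inhibition by the glutathione-free mixture directs attention to the vehicle.

For specificity, he should check whether 1 mM dithiothreitol during labeling reverses any fresh-donor effect, as it does in brain, and whether other fresh S-nitrosothiols reproduce it. Approve the plan with donor made immediately before use and the buffer response defining 100 percent.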